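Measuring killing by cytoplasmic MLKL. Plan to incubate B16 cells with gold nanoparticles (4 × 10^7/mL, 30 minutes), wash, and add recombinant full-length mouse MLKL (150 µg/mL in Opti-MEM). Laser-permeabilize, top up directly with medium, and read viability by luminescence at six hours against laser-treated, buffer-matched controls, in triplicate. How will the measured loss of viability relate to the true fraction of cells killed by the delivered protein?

Assuming an ATP-based assay, the signal reflects viable cell number multiplied by ATP per cell. Laser permeabilization causes some leakage and death, while Opti-MEM and protein storage buffer may add stress, but the controls share these effects and surviving cells reseal within minutes. Gold could absorb emitted light, but the small amount left after washing is also matched.

Topping up without washing leaves MLKL outside the cells for six hours. This would matter if it damaged intact membranes, but full-length MLKL is largely autoinhibited and acts on inner-leaflet phosphoinositides, so substantial external killing is unlikely. A protein-treated well without laser would confirm this and reveal any toxic contaminant.

ATP from ruptured cells could also remain in the well and conceal deaths. However, dying cells deplete their ATP, and cellular and serum enzymes degrade released ATP over hours, so only very recent deaths should be undercounted. Six hours also allows little divergence through proliferation.

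The fractional loss of luminescence should therefore approximate the fraction killed by delivered MLKL by six hours, among cells that would have survived the laser treatment. Calculate it as one minus the background-subtracted treated-to-control ratio. It describes the whole population, including unloaded cells, so killing among successfully loaded cells may be higher.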